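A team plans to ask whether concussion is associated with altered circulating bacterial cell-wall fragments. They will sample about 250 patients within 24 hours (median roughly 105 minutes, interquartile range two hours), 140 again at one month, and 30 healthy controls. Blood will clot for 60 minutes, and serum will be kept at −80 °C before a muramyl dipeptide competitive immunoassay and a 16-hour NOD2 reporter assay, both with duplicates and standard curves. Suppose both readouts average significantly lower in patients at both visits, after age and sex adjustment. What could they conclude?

It helps to follow the fragments from their source. They come mostly from gut bacteria, cross into blood, and are then degraded, taken up by cells or cleared by the kidneys. A lower level could therefore reflect less entry or faster removal, and would not by itself tell you about gut permeability.

Small fragments can clear quickly, so I considered whether the varying delay after injury distorts the result. It could blur a brief peak or dip, but the middle half of the patients fall within a two-hour window, and blurring would tend to weaken a difference. More decisively, a few hours' variation on the first day cannot explain a deficit one month later.

Next comes the tube. During clotting, some material may be trapped, taken up by leukocytes or digested, so serum contains only the soluble fraction that survives. To create your result, these losses would have to be consistently greater in patients. Acute leukocytosis might contribute a little, but it should have resolved by a month. Clotting time is the same for everyone, and little should change at −80 °C.

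Finally, the antibody detects whatever resembles muramyl dipeptide, while the reporter detects what enters cells and activates NOD2. Over 16 hours, cortisol or medication in serum could dampen the reporter. That would not also lower the immunoassay result, where impaired binding generally reads as more analyte. An artefact would need to push two different assays downwards at both visits, which is less likely than a real difference.

The team could reasonably conclude that concussion is associated with lower serum muramyl dipeptide immunoreactivity and NOD2-stimulating activity than in healthy controls, both acutely and among those seen at one month. This supports lower levels of soluble NOD2-active fragments. It does not show that concussion caused the difference, which might predate the injury or accompany trauma generally.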